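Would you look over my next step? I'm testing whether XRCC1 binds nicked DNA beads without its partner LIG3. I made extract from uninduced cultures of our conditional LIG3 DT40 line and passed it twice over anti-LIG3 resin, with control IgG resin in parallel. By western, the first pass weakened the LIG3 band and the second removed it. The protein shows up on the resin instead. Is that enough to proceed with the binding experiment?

Yes, a western is the appropriate check for this preparation. It can mislead after LIG3 deletion is induced in DT40 cells, when ligation fades by days 2 to 3 although a band stays visible. Depletion is then better judged by whole-cell plasmid joining, a largely LIG3-driven reaction. Reports of that discrepancy conflict, so test for it if you later induce the line.

Your cultures were uninduced, and you physically removed the protein. What matters for binding is whether the partner is present, which is what your blot measures.

Run the depleted extract beside serial dilutions of the IgG control to put an upper limit on remaining LIG3. Probe for XRCC1 too, because a good deal may have left with its partner, and restore it to the control level with purified protein if needed. Then incubate matched extracts with nicked DNA beads, intact DNA beads, and bare beads. Wash them identically and quantify bound XRCC1 relative to input. If binding drops, add back purified LIG3 to see whether it recovers.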